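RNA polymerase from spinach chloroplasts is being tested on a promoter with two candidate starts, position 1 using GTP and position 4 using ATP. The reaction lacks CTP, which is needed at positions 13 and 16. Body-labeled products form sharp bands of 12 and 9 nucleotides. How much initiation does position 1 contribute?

A chain starting at s and halting before p has length p − s. Trace CTP or misincorporation lets some chains pass position 13, so 12-mers can arise as either 13 − 1 or 16 − 4. Therefore, long signal = upstream signal + read-through signal, and the band gives only an upper bound on upstream initiation.

To separate the terms, label with γ-32P ATP, which only position 4 chains retain, and measure their long-to-short ratio, r. Under identical conditions, each body-labeled 9-mer implies r read-through 12-mers. Subtract their signal, allowing for labeled phosphates per chain, before crediting position 1.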